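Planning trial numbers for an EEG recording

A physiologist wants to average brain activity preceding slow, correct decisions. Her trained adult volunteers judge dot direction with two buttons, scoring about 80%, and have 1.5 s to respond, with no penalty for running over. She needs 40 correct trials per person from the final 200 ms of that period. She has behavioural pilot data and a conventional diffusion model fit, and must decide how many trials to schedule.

The required total is N = 40/(f × p × k), where f is the fraction of trials answered in the final 200 ms, p is their accuracy, and k is the fraction surviving artefact rejection.

A truncated fixed-bound model may put p near 0.7. Budget for about 0.5 instead. Practised people can accept steadily weaker evidence as even an unpenalized limit approaches, so they seldom miss it and their accuracy declines to roughly chance there. For illustration, with f = 0.04 and k = 0.8, schedule 2,500 trials. Assuming 0.7 would suggest only about 1,800. Easier dots are unlikely to help, because their accuracy falls to much the same endpoint. Many of the correct late trials will also be lucky guesses, which matters when interpreting the EEG.

Take f directly from the pilot, since the model may misjudge the tail too. Evidence for this behaviour varies between labs, so check the pilot for rare omissions and fit a two-segment logistic curve of accuracy against response time. Average its predictions over the late trials to refine p, which should lie slightly above the deadline value.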